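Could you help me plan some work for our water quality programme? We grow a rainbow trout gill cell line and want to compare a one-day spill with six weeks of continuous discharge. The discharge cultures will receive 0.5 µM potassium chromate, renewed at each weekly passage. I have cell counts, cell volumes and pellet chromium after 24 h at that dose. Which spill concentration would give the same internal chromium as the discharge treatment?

Measure the discharge cultures before choosing. Projecting upward from day one assumes that uptake per cell stays constant, and that projection can fail badly. In passaged human A549 cells, chromium can level off around one third of its 24 h value despite fresh doses and reduced growth. The evidence is narrow and the cause unknown, so do not borrow that ratio for trout cells. Do allow for a spill dose below 0.5 µM.

Run a two-week pilot with weekly measurements, extending it if the level is still changing. Keep harvest density, medium volume and time since dosing constant. Calculate each burden as chromium amount / (cell number × mean cell volume), minus untreated background.

Your starting estimate is 0.5 µM × discharge burden / 24 h burden. Test about five doses, from a third of that estimate to three times it, at the discharge cultures' density, and interpolate. Confirm the match in sister flasks at week six. Sample the day after feeding and just before refeeding for missed peaks, and check spent medium for depletion.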